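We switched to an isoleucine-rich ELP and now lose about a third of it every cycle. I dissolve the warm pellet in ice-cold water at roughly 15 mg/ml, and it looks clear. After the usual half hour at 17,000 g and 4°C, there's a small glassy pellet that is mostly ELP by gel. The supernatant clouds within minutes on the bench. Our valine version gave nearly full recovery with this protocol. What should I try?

Try a much shorter cold spin first, because your ELP is probably just starting to aggregate at 4°C. Isoleucine lowers the transition temperature relative to valine, and high concentration and salt carried over in the pellet lower it further. The transition spans several degrees, so a clear solution can already hold small aggregates. A long spin gives them time to sediment and can also warm the sample. The glassy pellet is what you'd expect of coacervate.

The best time depends on your construct and rotor, so spin aliquots for 2, 5, 10 and 30 minutes and run both fractions on a gel. Take the shortest spin that clears the contaminants, and expect some loss to remain.

I'd work in this order:

1. Keep the spin brief and cold. Start with 2 minutes at 17,000 g in a prechilled rotor and tubes, and decant straight into a tube on ice. Setting 1 to 2°C may add little by itself.
2. Carry over less salt. Drain the warm pellet thoroughly, wipe the tube walls, and trigger with only as much NaCl as you need. This construct may come down with warmth and little or none.
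3. Dissolve at about 3 to 5 mg/ml. Dilution raises the transition temperature and also thins out the residual salt, but a slight dilution is unlikely to be enough.
4. If losses persist, allow longer for dissolving. Swollen ELP gel is nearly invisible, so mix for an hour in the cold and look for streaks or clear lumps against the light.

To salvage a glassy pellet, cover it with plenty of ice-cold water and mix for 30 to 60 minutes. If it dissolves and clouds again on warming, it's good ELP that you can respin briefly and pool. To check for concentration and warming effects, spin aliquots at 15 and 4 mg/ml side by side, compare the fraction lost, and measure the liquid temperature as soon as the rotor stops. A pellet that won't dissolve suggests true aggregation, so try DTT if your construct has cysteines.

As a fallback, replace the later cold spins with filtration through a chilled 0.45 µm low-binding filter in the cold room. As a last resort, add 1 to 2 M urea to the cold step to raise the transition temperature, provided there's no sensitive fusion partner, and dialyse it out at the end. Check that an aliquot still clouds on warming, since around 4 M can put the transition out of practical reach.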